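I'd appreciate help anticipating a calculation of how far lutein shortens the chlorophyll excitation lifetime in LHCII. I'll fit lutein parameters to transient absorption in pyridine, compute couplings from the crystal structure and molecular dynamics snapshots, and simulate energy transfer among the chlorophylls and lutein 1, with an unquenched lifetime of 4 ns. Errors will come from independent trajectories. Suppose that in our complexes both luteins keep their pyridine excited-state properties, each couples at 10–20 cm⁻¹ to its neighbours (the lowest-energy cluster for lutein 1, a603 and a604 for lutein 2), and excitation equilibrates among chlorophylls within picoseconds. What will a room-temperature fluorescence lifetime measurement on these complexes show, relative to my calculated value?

Let's start with what the measurement sees. Chlorophyll excitation equilibrates within picoseconds, so fluorescence decays at the sum of all loss rates, each weighted by the population of its donor chlorophylls. We calculate 1/τ = 1/(4 ns) + k₁, but the sample also has k₂ from lutein 2.

Could we neglect k₂? Both luteins have the same excited-state properties and similar couplings, so we would need a603 and a604 to be almost unpopulated. They lie roughly 100–300 cm⁻¹ above the lowest cluster, while kT is about 207 cm⁻¹. That gives each about a quarter to three-fifths of the population of a low-energy chlorophyll, and equilibration keeps replenishing them. We should therefore expect k₂ to be a substantial fraction of k₁, perhaps roughly half, depending on the actual couplings and spectral overlap. Independent trajectories won't reveal this error, because they all omit the same route.

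So we should measure a shorter lifetime than you calculate. If k₂ is half of k₁, a calculated 500 ps becomes about 350 ps, and equal rates give about 270 ps. We should add lutein 2 with its couplings to a603 and a604 before comparing with experiment.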